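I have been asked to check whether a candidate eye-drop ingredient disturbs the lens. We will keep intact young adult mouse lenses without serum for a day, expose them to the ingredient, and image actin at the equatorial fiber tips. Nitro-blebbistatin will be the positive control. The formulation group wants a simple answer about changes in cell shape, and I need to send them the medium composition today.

I will specify 1 ng/mL FGF2, which keeps these fibers near normal. The familiar 100 ng/mL is for differentiating explants. Even 5–25 ng/mL dampens basal protrusions and tightens packing, so an active ingredient could look harmless. Omitting FGF2 would itself cause extra protrusions and stress fibers.

Since support for this dose is mainly qualitative, I will confirm that solvent controls resemble freshly fixed lenses, with smooth hexagons at the fulcrum and lamellipodia behind them. The ingredient needs its own titration. My positive control gets 40 µM (S)-nitro-blebbistatin, because 50 µM already distorts fibers.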